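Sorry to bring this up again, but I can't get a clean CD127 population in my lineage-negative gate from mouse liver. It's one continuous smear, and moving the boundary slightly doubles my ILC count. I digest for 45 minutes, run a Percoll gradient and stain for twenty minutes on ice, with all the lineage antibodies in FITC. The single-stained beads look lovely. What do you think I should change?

I'd stop using CD127 as the main gate. Liver ILCs are mostly ILC1s with variable CD127, so a smear is expected.

1. Gate live CD45+ Lin− NK1.1+ NKp46+ cells, then separate CD49a+ CD49b− ILC1s from CD49a− CD49b+ NK cells. Keep NK1.1, CD49b and CD11b out of the lineage cocktail.
2. Skip digestion, which can reduce surface staining. Perfuse, mash through a 70 µm strainer and run Percoll. Comparing both methods on one liver will reveal any loss.
3. If you need CD127, use PE or APC, stain for 45 minutes after Fc block, and set the boundary with a liver FMO, since beads can't show liver autofluorescence.

For ILC2s and ILC3s, keep a short digest and identify them by GATA3 and RORγt.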